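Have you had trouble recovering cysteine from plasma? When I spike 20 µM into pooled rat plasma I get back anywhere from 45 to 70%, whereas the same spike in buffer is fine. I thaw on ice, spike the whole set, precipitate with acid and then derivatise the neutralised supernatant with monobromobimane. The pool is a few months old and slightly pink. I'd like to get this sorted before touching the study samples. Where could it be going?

Most likely it is oxidising to cystine and protein mixed disulfides before you add acid. This takes only minutes in plasma, and haemolysis in your pink pool probably accelerates it.

- Spike one tube at a time and immediately add an equal volume of cold 10% TCA containing 1 mM EDTA.
- Compare spiking 15 minutes before acid, immediately before, and into the supernatant, subtracting unspiked controls. Loss with waiting implicates oxidation.
- If the supernatant spike is also low, check that derivatisation is at pH 8 to 8.5, and add excess bimane as you neutralise.

If the study samples were frozen untreated, their reduced cysteine is already unreliable. Measure total cysteine instead, reducing with TCEP before precipitation and allowing extra bimane, which TCEP consumes.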